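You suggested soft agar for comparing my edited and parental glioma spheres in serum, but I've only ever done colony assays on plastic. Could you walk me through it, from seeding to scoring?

You suspend single cells in soft agar over a firmer base, so colonies must grow without attachment. Use triplicate wells and three independent experiments. Two to four weeks is typical, but allow up to ten for an H3K27M line, since the few cells that resist serum differentiation can be slow to grow out.

1. Prepare sterile 1.2% and 0.7% noble agar in water, melt, and hold at 40 to 42°C. Warm 2x medium containing twice your final serum concentration to 37°C.
2. Mix the 1.2% agar equally with 2x medium. Add 1.5 mL per well of a six-well plate and let this 0.6% base set for 30 minutes at room temperature.
3. Dissociate passage-matched spheres with Accutase, pass through a 40 µm strainer and count live cells. Start with 5,000 per well, ideally piloting 2,500 and 10,000 too. With H3K27M cells, fewer than 1% may form colonies in serum, so favor 5,000 or more.
4. Suspend cells in 2x medium, mix equally with 0.7% agar, and immediately add 1.5 mL per well. Work one line at a time, since hot agar kills cells and cool agar sets in the tube. Low-melting agarose is more forgiving if you struggle.
5. Let it set for 30 minutes, add 0.5 mL of normal serum medium and incubate. Photograph the next day to check for clumps, which would masquerade as colonies.
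6. Refresh the liquid gently twice weekly, and fill spare wells with PBS to limit drying.
7. When parental colonies are clear, stain all wells with 0.005% crystal violet for about an hour and rinse gently.
8. Image whole wells and count blind using a fixed cutoff, such as 50 µm diameter. Report colony size and colonies per cell seeded, treating each experiment as one replicate. Exclude cells spreading on the plastic, which indicate gaps in the base.

Include parallel agar wells in your usual sphere medium to separate a serum-specific effect from a general growth defect. If parental cells fail in both, switch to serum pretreatment followed by a limiting dilution sphere assay, since some glioma lines won't grow in agar. For H3K27M lines, another option is to keep a million cells per T25 in 10% serum for at least four to five weeks, retaining floating cells at feeds, and count the spheres that re-emerge after the initial flattening and die-off. Pilot this with parental cells, since some lines never regrow spheres.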